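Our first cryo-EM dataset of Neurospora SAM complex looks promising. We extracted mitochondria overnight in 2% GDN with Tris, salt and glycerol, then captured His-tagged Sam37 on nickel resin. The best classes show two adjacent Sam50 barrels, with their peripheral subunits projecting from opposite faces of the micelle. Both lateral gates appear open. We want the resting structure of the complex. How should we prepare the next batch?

The peripheral subunits point in opposite directions, although in mitochondria they all face the cytosol. This suggests an inverted dimer formed after extraction. Its contacts may hold the gates open, so better resolution would not establish the resting state.

Make the next batch with 200 mM arginine present before you add GDN, and retain it through washing and elution. It probably weakens nonspecific contacts. Keep everything cold and confirm pH 8.0 after adding it.

Nickel capture is untested with this approach, and arginine can weaken binding, so run a pilot. Use 100 mM Tris-HCl, 150 mM NaCl, 200 mM arginine and 0.02% GDN, without EDTA. Include 20 mM imidazole for washing and 300 mM for elution. If much protein escapes in the flow-through or washes, lower the imidazole, reduce the arginine or move to a Strep tag.

Size exclusion needs no arginine. Concentrate to 5–6 mg/mL and compare with an untreated preparation on blue-native PAGE. Freeze grids once single complexes predominate and SDS-PAGE shows every subunit, then exclude leftover dimers during classification.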